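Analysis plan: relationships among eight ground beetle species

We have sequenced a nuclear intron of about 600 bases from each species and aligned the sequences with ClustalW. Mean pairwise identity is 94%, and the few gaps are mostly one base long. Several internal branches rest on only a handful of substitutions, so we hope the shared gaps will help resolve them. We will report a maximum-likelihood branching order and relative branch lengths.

The primary topology will be inferred with gaps treated as missing data. ClustalW compresses columns, pairing unrelated bases, and a column-wise indel model must explain those pairings with false histories. Even at our identity, this can erase the model's whole topological advantage and leave it a few percent behind.

Relative branch lengths will come from a separate indel-model analysis, because its advantage on normalized branch score, with trees scaled to a mean branch length of one, can survive alignment error.

The evidence for the small topological difference is thin, so we will check it:

1. We will simulate families on known trees, strip their gaps, and realign them with our ClustalW settings.
2. We will tune the simulations until identity and gap content after realignment match the intron's.
3. We will run both treatments on the true and realigned versions.
4. From the rates of correct topologies, we will compute 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees.

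Only a clearly positive result on the realigned versions will change our primary analysis.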